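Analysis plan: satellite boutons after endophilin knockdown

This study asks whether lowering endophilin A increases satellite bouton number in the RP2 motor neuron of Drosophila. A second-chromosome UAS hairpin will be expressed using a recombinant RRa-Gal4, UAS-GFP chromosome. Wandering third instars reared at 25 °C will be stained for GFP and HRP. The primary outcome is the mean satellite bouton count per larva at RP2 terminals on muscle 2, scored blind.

Only larvae homozygous for the driver-GFP chromosome will enter the RP2 analysis, including controls. We will obtain them by crossing flies homozygous for both hairpin and driver to the driver stock. Ordinary outcross progeny will be treated as aCC-only, because one copy generally leaves RP2 unlabeled at this stage, making a negative result uninterpretable.

As findings elsewhere are inconsistent, a pilot of the final genotypes will record how often muscles 1, 2, 9 and 10 carry GFP-positive terminals. Scoring will begin once RP2 labeling and knockdown are confirmed.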